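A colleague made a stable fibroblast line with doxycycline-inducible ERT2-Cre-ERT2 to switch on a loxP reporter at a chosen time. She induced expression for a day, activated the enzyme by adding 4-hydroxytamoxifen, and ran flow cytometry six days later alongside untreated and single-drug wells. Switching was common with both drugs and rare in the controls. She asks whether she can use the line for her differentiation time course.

Anchoring Cre at both ends becomes a concern when light must cut two PhoCl links to release it. Such fusions can photoconvert without recombining in stable, inducible cells, which is the reason to put both anchors behind one cleavage site. Here the trigger is 4-hydroxytamoxifen, which binds ERT2 and lets the intact protein enter the nucleus. Nothing has to be cut. She has also measured recombination itself, with suitable controls and enough time for leak to appear. She should keep the construct and start the time course.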